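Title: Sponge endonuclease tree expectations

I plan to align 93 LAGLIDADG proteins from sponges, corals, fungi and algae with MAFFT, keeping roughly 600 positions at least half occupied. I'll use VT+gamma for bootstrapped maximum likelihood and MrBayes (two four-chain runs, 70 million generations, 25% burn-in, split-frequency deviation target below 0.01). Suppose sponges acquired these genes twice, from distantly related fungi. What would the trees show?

Let's draw the two histories. With one acquisition followed by inheritance, the sponge proteins share a branch, perhaps with corals if the gene moved on. With two, each sponge group attaches near its own donor's relatives, and other sequences lie between them.

Could unconverged chains fake that split? Both runs would have to stick on the same wrong arrangement, and maximum likelihood would have to favour it too. With 93 sequences, 70 million generations and a split-frequency deviation below 0.01, that is unlikely. We just confirm that the target is met, with stable traces and agreement on the key branches.

What else differs between sponges and their comparators? Their mitochondria differ in composition and evolutionary rate, and both methods share VT+gamma, so a model error would not cancel between them. However, shared sponge bias would tend to pull the sponge groups together, and it would have to overwhelm the signal separating two divergent endonuclease families. It is more likely to blur deep branches or the exact fungal sister.

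The alignment is also shared, and 600 columns is long for proteins whose conserved core is usually a few hundred residues. Some columns may be poorly aligned flanks or host exon sequence. That could shift weak nodes but is unlikely to erase a deep split, and a rerun on the core will show whether it matters.

So we expect both trees to show two separate sponge groups, each nested among or sister to a different set of fungal sequences, possibly accompanied by coral or algal proteins. Support should be strongest for those local groups and weaker along the backbone, with posteriors generally above bootstrap values. Forcing all sponges together should fit significantly worse. That pattern would support two acquisitions, although these genes move so readily that the nearest sampled fungi need not be the actual donors.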